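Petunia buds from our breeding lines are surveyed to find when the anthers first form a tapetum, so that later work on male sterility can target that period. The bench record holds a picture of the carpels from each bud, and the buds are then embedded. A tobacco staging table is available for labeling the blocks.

1. Score carpel fusion and inner and outer tapetum separately in sections of each bud. A slowly changing organ can span several stages of another, and tobacco carpels stay unfused about two days after the inner tapetum appears under short days.
2. Measure pistil length and plot each score against it, so that both organs share one scale. Keep buds that contradict the table, since they reveal unreliable markers.
3. Reject any carpel appearance found both before and after tapetum formation. Tobacco timing may not transfer, so establish the sequence for each petunia line.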